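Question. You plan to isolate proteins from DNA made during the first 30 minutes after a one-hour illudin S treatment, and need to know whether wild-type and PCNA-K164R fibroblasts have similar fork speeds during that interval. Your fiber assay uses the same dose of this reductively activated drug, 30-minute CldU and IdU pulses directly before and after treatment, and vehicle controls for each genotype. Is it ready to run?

Model answer. The genotypes might differ in speed even without damage, but the vehicle controls will reveal that.

The plan also measures a response straight after its trigger, which misleads when a slowly growing effect is taken to have reached its final size. Illudin S does act gradually, probably because activation takes time. A test of damage tolerance would therefore need three drug-free hours before IdU, even though that separates the tracks.

Here, however, the question concerns only the half hour in which proteins will be collected. Whatever happens to forks afterwards cannot change how fast they moved then, and a later pulse would describe the wrong interval.

The assay is ready. Label with 25 µM CldU, wash, treat for one hour, wash again and immediately add 250 µM IdU. Harvest after 30 minutes and compare IdU lengths between genotypes.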